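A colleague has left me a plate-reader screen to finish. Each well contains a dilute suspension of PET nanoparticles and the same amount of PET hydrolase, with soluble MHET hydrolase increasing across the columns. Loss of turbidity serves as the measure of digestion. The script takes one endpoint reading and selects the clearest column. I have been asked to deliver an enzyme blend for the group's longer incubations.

I must replace the single endpoint with readings that run all the way to our real harvest time. A free MHET hydrolase can hold back PET breakdown even at the lowest dose, and its removal of inhibitory MHET helps only after that product would have accumulated. An early reading may therefore select no helper where a late one selects a moderate amount. On dilute powder that reversal can take about two days, but nanoparticles may keep a different clock.

My columns will carry zero, one, two, three and six helper molecules per six of PET hydrolase. Turbidity also responds to aggregation, so I will quench sister wells at four times for HPLC. Adding the moles of terephthalic acid, MHET and BHET, multiplying by 192.2 g/mol and dividing by the PET mass loaded gives conversion. Any column below the simultaneous zero-helper value is suffering net interference, however clean its product.

I will choose the blend that leads at harvest. Not every lab sees this reversal, so I will test the ranking on an independently prepared plate.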